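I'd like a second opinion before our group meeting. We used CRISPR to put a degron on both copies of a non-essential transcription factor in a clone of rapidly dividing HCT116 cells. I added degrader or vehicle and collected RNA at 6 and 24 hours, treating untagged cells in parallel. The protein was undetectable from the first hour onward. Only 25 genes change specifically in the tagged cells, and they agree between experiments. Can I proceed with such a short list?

Data like yours arise when nearly all cells lose a protein together and are read within hours. Short lists can mislead when dividing knockout pools grow for a week, allowing overgrowth or adaptation to erase a response. Those pools need sampling around day 4, or day 2 for essential genes, although reports vary and a time course is the check. Your clone was sampled six hours into treatment, so that delay never occurred. Go ahead with the 25 genes as the acute response, and use binding data to assess which are direct.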